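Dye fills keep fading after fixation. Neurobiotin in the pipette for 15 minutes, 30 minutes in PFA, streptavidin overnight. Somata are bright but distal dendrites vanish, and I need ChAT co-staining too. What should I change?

My best bet is that too little Neurobiotin is reaching the tips, since it normally survives fixation well. Use 0.5% in the internal (check the osmolarity), hold for 20 to 30 minutes with access below about 25 MΩ, and withdraw slowly until the membrane reseals. Then leave the tissue in oxygenated solution for another 20 to 30 minutes to let the tracer spread.

The next suspect is streptavidin penetration. Assuming this is wholemount retina, remove the vitreous thoroughly and fix for 30 minutes at room temperature in fresh, methanol-free 4% PFA. Wash, then block for two hours in 5% donkey serum with 0.5% Triton. Incubate in goat anti-ChAT at about 1:200 plus fluorescent streptavidin at 1:500 for three to five days, rocking at 4°C, with 0.3% Triton throughout. Wash for several hours, then add donkey anti-goat at 1:500 with fresh streptavidin overnight. Avoid goat serum, which binds that secondary, and milk, which contains biotin.

To separate the causes, add 50 to 100 µM Alexa hydrazide to the pipette and look briefly before fixing. If the live arbor is complete but the stained one isn't, suspect resealing or processing. Signal that fades with depth, especially alongside weak ChAT bands, points to penetration, whereas fading with distance from the soma at the same depth points to loading. Beaded dendrites suggest a damaged cell, so keep illumination low and withdraw more gently.

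Before using another animal, reimage an existing sample with a high-NA objective and let the soma saturate, because settings that suit the soma often hide fine branches. You can also unmount it and restain for three days with Triton. If the signal fades over days on the slide, switch to an Alexa Fluor conjugate and fresh antifade, with spacers under the coverslip.

If the tips remain faint, use streptavidin-HRP with tyramide amplification. Whichever route you take, keep ChAT in far red and give the fill your most sensitive channel.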